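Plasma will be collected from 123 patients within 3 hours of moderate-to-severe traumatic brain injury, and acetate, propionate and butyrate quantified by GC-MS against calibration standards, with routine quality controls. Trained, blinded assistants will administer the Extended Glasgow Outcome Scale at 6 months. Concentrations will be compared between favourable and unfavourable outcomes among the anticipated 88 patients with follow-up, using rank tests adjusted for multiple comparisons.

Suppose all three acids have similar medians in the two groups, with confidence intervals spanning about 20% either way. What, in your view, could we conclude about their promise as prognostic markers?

Follow one of these molecules into the tube. It is made largely in the colon, passes the gut lining and liver, which remove most butyrate and propionate, and then circulates for only minutes. Your sample therefore captures production and clearance around the time of the draw, influenced by the last meal, gut perfusion and, for acetate, alcohol or acetate-containing fluids. It precedes microbiome changes that develop over days. That limits biological interpretation, but an admission marker would have to work amid exactly these influences, so you are measuring the relevant state.

Once drawn, the molecule waits among blood cells that can consume or release a little of it. At plasma pH it is almost entirely a nonvolatile anion, and it keeps well frozen. To erase a useful difference, handling changes or background would have to rival the wide variation between patients. With ordinary prompt separation and satisfactory blanks and controls, that is unlikely, and severe random noise would also widen your intervals.

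The 35 patients without follow-up could matter, but concealing a strong association would require loss related to both concentration and outcome. Nothing here suggests that, and you will have their baseline concentrations to compare. Known deaths should remain in the analysis as unfavourable outcomes.

I would conclude that these three acids, each measured once within three hours, show little promise as standalone markers of six-month outcome. Your intervals argue against group differences much beyond 20%, and smaller shifts would leave the distributions overlapping too much to classify individual patients usefully. That is an informative negative result. It leaves open modest associations, later or serial measurements, and a biological role in recovery.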